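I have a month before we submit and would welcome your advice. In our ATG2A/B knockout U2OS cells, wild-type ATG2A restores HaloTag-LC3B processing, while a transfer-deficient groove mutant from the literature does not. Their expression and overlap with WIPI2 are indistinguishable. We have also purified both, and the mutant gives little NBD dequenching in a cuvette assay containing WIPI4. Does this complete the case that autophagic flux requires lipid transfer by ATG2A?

Spend the month measuring tethering. A mutant that reaches the phagophore but cannot hold a second membrane could produce every result you describe, including weak dequenching. Some published transfer mutants reportedly have this defect. The evidence is a lone in vitro observation without numbers, so yours may be fine.

First, see whether the original description tested tethering under conditions like yours. If it did not, immobilise acceptor membranes on beads, add fluorescent liposomes, and quantify capture with each purified protein. Match the lipids, vesicle sizes and WIPI4 to your cuvette assay, because WIPI4 boosts both activities.

Run a concentration series extending well below the wild-type plateau, since a weak tether can look normal at saturation. Include a sample without ATG2A and a protein-free sample to reveal background binding.

If the capture curves match, your existing results support a requirement for transfer. If the mutant captures less, or time runs out, report that the residues are needed beyond targeting and that your data cannot separate transfer from tethering.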